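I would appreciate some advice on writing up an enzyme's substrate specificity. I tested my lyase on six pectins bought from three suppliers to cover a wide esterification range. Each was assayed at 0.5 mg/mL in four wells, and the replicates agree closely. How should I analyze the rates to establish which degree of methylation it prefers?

Six products from three suppliers are unlikely to share a chain length, and length can outweigh methylation as a predictor of rate. Determine their sizes by size-exclusion chromatography and confirm their esterification. Six substrates cannot support a regression separating these effects, however many wells you run, so compare only similarly sized ones or expand to around fifteen.

Next, titrate three long, size-matched pectins spanning your methylation range from 0.01 to 2 mg/mL, and compare fitted Km and Vmax/Km. Methylation frequently affects Km most, so your present ranking could flatten or reverse at another concentration.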